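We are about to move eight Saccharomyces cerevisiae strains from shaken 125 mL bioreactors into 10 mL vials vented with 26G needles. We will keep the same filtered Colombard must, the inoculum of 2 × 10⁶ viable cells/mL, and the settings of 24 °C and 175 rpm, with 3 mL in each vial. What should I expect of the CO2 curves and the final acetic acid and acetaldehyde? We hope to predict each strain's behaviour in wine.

You are holding the settings constant while changing the size of the culture about fortyfold. Equal settings don't ensure equal surroundings for the cells, because a shallow, swirling layer exposes far more of itself to the gas above. The bulk conversion may carry on much as before while sensitive side reactions change.

Here the bulk conversion is sugar to ethanol and CO2, so your mean curves may well match the bioreactors. Individual vials are likely to agree poorly, though, with kinetic coefficients of variation above 10%. Acetic acid and acetaldehyde can both finish far above wine levels, probably because of oxygen uptake. You couldn't guess that direction from milder aeration, since shaking 5 mL usually lowers acetic acid. Reassured by the curves, you might conclude that sound strains make faulty wine.

I would raise the fill to 5 mL and stop shaking. Fermentation will be slower, but this is the most repeatable of the setups tested. Other groups have had mixed results, so verify it with four of your strains, giving each six vials under your plan and six under mine. Once residual sugar is below 1.5 g/L, compare the within-strain variation and the actual concentrations. The static vials should show a coefficient of variation under about 3% for total CO2 loss, with roughly 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid. If they do, and their replicates are tighter, run all eight strains static.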